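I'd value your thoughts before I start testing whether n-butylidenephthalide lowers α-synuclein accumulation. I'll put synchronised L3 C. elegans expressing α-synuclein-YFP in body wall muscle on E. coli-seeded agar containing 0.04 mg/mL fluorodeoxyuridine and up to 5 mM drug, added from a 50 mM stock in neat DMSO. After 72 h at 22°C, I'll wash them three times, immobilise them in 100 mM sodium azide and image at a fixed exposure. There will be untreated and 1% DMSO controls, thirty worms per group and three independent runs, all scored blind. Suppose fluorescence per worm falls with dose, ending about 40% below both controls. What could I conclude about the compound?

Fluorescence per worm depends on how much muscle there is and how much fusion protein it makes, as well as how quickly that protein is cleared. So I wonder whether your treated worms might simply be smaller or underfed. L3 larvae have a lot of growing left to do, but a 40% drop would need something fairly harsh on those plates.

Working through the dilution, 5 mM from a 50 mM stock is one part in ten, so your top dose contains 10% DMSO. That's ten times your vehicle control and well above the 1–2% that worms reasonably tolerate. Over 72 hours I'd expect poor feeding, stunting and quite possibly deaths, easily enough to explain your result. The solvent also rises in step with the drug, so it could produce the whole dose response. Your 1% control matches only the 0.5 mM dose, and blinding and replication won't remove that bias.

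I'd hold DMSO at 1% on all drug and vehicle plates, either stopping at 0.5 mM or making a 500 mM stock if solubility allows. Then body size and pharyngeal pumping would tell you whether the drug itself impairs growth or feeding, and a YFP-only strain with the same promoter would reveal reduced expression.

As designed, you couldn't conclude that the compound lowers α-synuclein accumulation, because the entire decline could be DMSO toxicity.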